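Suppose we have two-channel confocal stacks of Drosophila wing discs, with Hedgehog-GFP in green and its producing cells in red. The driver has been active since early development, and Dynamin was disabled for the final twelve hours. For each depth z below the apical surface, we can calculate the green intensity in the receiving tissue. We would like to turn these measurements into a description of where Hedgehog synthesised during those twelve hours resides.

Taking the brightest depth as the answer would attribute basal accumulation to new protein. Write the measured intensity as

I(z) = B(z) + O(z) + N(z),

where B is background, O is protein made before the block and N is protein made afterwards. Uninduced discs supply B, leaving two unknowns. Subtracting a pre-block profile fails because O can move during the block. The larger total dose may also alter where protein collects.

We must therefore make O approximately zero experimentally. Hold expression off with Gal80ts at 18°C in shibire-ts larvae whose source cells will also express wild-type Dynamin. Moving them to 32°C starts synthesis and the block together, giving

N(z) ≈ I(z) − B(z).

Nothing requires N to peak where O + N did, so sample every depth, lumen included, at about 0.5 µm. Expect apically biased puncta, some basolateral ones, and none of the basal coating seen in constitutive controls. Such coating would suggest that leak has left O above zero.

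The bias has only qualitative support, so inspect it disc by disc. N describes location and leaves the route undetermined.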